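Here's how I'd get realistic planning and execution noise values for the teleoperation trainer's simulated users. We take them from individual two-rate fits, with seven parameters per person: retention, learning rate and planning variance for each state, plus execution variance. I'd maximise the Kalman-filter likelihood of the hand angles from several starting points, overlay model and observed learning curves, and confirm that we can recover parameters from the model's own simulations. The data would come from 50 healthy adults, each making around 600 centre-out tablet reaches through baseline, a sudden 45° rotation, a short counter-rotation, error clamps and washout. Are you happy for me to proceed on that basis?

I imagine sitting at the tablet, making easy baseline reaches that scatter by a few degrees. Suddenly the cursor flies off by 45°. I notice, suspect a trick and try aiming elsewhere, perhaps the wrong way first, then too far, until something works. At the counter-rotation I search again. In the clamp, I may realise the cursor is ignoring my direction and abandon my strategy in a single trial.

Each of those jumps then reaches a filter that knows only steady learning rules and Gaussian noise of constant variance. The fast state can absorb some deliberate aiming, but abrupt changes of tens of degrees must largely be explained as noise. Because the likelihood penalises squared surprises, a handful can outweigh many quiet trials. My plans seem likely to vary more while I am adapting than at baseline, and a realistic simulated learner should share that feature. The proposed checks would not notice its absence, since the synthetic participants obey constant variances and learning curves show only means. Imagining the task takes me as far as that doubt, but gives neither the form of the change nor the resulting bias.

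Those are empirical matters. Limited evidence indicates that planning noise can increase with the fast state's magnitude, and that ignoring this can inflate execution variance while hiding much of the fast planning variance.

I would proceed with collection but widen the fitting. Include a version with fast planning variance equal to a constant plus a fitted multiple of the squared fast state, and a rival in which execution variance follows the squared previous error. Compare both with yours by AIC, and by whether their simulations reproduce the lag-one autocovariance of deviations from the noise-free trajectory, in moving windows of around 21 trials. The trainer should receive the best-supported noise model, including any dependence on state.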